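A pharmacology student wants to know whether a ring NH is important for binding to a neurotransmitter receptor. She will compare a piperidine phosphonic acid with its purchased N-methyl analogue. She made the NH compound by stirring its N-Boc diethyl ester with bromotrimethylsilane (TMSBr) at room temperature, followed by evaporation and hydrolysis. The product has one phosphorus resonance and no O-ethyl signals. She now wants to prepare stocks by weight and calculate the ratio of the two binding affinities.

**1. Why might that ratio mislead her?**

Her NH stock may contain N-ethyl compound with a different affinity. Ester cleavage releases ethyl bromide, which can alkylate the unmasked nitrogen without heat or added base, since protonation may be incomplete. Her NMR observations do not exclude this.

**2. What should she check before making stocks?**

She should look by LC-MS for a species 28 units heavier. In desalted material, ethyl methylene signals near 3.2 ppm indicate N-ethylation, whereas those near 3.9 ppm indicate monoester.

**3. How should she replace an alkylated batch?**

She should repeat the deprotection with both 3-mercaptopropyl silica and triethylamine present to capture ethyl bromide. Starting amounts are three to four equivalents each of thiol and base in dry acetonitrile under nitrogen, with eight equivalents of TMSBr added at 0 °C. After complete cleavage at room temperature, she filters, evaporates, hydrolyzes in aqueous methanol and removes triethylammonium salts. The evidence is narrow, so she should try a small portion and recheck it before measuring binding.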